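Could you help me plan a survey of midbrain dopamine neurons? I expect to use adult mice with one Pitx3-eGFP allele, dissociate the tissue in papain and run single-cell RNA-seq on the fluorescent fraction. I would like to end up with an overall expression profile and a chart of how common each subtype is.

Most people would average all the green cells and chart the cluster sizes. However, Dat-low cells, with little dopamine transporter, can supply upwards of half the transcriptomes against an estimated tenth of cells in tissue. About half of those sequenced lack dopamine markers.

For the profile, identify clusters using Th, Slc6a3, Gad2 and Nxph4, and combine just the Th-expressing ones, including those low in Dat. This is workable, though not shown to beat alternatives, and it leaves proportions uncorrected.

For the chart, count subtypes in age-matched tissue. One option is in situ sequencing on 10 μm sections at four coronal midbrain levels, with discarded and unclassified cells reported.

Why the gap? The likeliest explanation is that long-projecting Dat-high neurons die during isolation, but that is unproven. Filtering out markers and faint cells during in situ sequencing may also undercount Dat-low cells. Neither possibility changes the plan, as Th-negative green cells exist in intact tissue too. Build the profile from Th-expressing clusters and draw the chart from tissue counts.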